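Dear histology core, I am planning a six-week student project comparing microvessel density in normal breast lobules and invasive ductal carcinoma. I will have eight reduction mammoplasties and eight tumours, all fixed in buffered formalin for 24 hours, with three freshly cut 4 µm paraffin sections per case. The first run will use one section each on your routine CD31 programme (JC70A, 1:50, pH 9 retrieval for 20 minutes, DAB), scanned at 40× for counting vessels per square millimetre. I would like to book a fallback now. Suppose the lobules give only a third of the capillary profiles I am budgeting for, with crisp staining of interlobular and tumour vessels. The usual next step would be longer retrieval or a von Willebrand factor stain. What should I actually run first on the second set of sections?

Crisp interlobular vessels on the same section would argue against failed retrieval or detection, and matched fixation and fresh cutting remove the usual reasons for antigen loss in one group. Longer retrieval might strengthen marginal staining, but twenty minutes at pH 9 is already substantial, and more risks lifting fatty sections. Von Willebrand factor is generally less sensitive in small capillaries than in larger vessels, so it would probably confirm mainly those already visible.

CD34 is the usual sensitive alternative, but the two tissues differ in their stroma as well as their vessels. Normal intralobular fibroblasts are strongly CD34 positive, whereas the stroma of invasive carcinoma typically loses that staining. It would therefore risk obscuring or inflating the count specifically in the normal group.

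The vessels themselves may also differ. Lobular capillaries are tiny and packed between acini, so good staining of larger vessels does not prove that every one is visible. If the reductions involved adrenaline infiltration, constriction could make them still harder to recognize. Equally, the budgeted density is only an expectation, and a low count could be correct. The fallback must therefore distinguish capillaries that are present but missed from capillaries that are absent. ERG suits that purpose because it marks endothelial nuclei independently of membrane CD31 or an open lumen, and spares the fibroblasts and breast epithelium. Alone it cannot supply an equivalent vessel count, since many profiles in a 4 µm section contain no nucleus, but paired with CD31 it can expose missed vessels directly.

Book an ERG and CD31 double stain in contrasting chromogens for the second sections of both groups. Frequent ERG-positive capillary structures with little CD31 would indicate undercounting, while close agreement would support accepting the lower density. Count both groups without requiring a visible lumen. Confidence is fairly high that this is the most informative next run, although the cause of any shortfall remains open.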